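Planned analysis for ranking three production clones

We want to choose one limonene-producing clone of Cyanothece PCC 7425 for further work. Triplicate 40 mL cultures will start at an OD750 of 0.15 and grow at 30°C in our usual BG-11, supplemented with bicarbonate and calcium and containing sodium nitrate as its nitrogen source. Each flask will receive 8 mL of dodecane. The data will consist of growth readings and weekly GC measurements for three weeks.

The standard practice is to add dodecane at inoculation, and its weakness is that it assumes the cells tolerate the solvent in the chosen medium. That assumption fails for dilute cultures of this strain on urea. There, the early check to growth costs more limonene than prompt trapping preserves, and a wait of about 72 hours reduces the damage.

These clones will grow on nitrate, where 20% dodecane barely affects this strain. There is no demonstrated benefit to waiting, and an uncovered culture would let some product escape. All flasks will therefore receive their overlay on day zero and keep it throughout.

For each flask, we will multiply the final limonene concentration in the dodecane by the remaining dodecane volume, add the amount withdrawn in earlier samples, and divide by the culture volume of 0.040 L. Clones will be ranked by mean titer, with individual replicates and growth curves shown alongside. Solvent tolerance will be revisited if the selected clone later moves to another medium.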